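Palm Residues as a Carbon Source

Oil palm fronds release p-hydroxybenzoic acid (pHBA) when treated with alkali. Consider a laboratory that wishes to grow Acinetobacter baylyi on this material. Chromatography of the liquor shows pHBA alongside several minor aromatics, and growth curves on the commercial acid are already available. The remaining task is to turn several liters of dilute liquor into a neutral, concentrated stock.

Judge such a stock by its moles of ammonium per mole of pHBA. An oil evaporated from a pH 2 extract carries other acids, so neutralizing it can take around four times the expected ammonia. The resulting inhibition can cost more than the minor aromatics contribute.

Instead, extract with ethyl acetate near pH 5.5 and transfer the pHBA into successive portions of plain water. Concentrate, neutralize with ammonium hydroxide and measure the ratio, repurifying or diluting if it greatly exceeds one. Recovery from palm and this organism's ammonium tolerance both need testing.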